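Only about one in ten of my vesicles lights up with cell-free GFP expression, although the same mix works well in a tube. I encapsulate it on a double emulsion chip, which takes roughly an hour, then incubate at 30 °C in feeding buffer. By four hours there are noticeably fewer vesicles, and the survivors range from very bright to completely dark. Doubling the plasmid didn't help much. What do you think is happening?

My best bet is that the vesicles are leaking, with an osmotic mismatch making it worse. That would explain both the losses and the dark survivors, since extra plasmid can't help once nucleotides, amino acids or magnesium have escaped. I'd work through the causes in this order.

1. The feeding buffer may not match the mix. Cell-free reactions are often far more concentrated than ordinary buffers, so vesicles swell, leak and burst. Measure both complete solutions and match them to within about 20 mOsm/kg with glucose, including the chip's outer phase. Supply the same salts, amino acids, nucleotides and energy substrate outside as inside, so brief leaks matter less.
2. Residual solvent or too little lipid may be weakening the membranes, and solvent can also inhibit expression. Check whether dark vesicles have thicker shells or larger oil pockets. If so, reduce the middle phase flow and use fresh, fully dissolved lipid. Adding 1 to 2 mol% PEG-lipid can limit protein adsorption.
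3. The mix may be ageing during the hour on the chip. Keep the reservoir and collection tube cold, add DNA last, and collect 15 minute fractions. Brighter early fractions point to this cause.

For the quickest diagnosis, include a small, membrane-impermeant red or far-red dye in the mix and image at zero, one and four hours. Dark vesicles that lose dye are leaking, while those without it from the start were misformed or ruptured early. If they retain dye but stay dark, suspect the reaction. Alongside, incubate tubes of fresh mix, leftover mix from the inlet, and mix shaken with your oil phase to separate ageing from solvent inhibition. Include any surfactant or polymer you add for encapsulation.

If you use octanol with around 5% poloxamer 188 and no glycerol, vesicles can also burst as the solvent separates. This varies between labs, so if you see it, try a small batch with 0.1% w/v outside, checking that dye stays in and the oil still detaches.

If matching the solutions doesn't help, try the same mix by emulsion transfer, which is quick and can be done cold. Good expression there points to the chip's solvent or additives. Go back to your original plasmid concentration, since at nanomolar levels each vesicle of this kind already holds hundreds of copies or more.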